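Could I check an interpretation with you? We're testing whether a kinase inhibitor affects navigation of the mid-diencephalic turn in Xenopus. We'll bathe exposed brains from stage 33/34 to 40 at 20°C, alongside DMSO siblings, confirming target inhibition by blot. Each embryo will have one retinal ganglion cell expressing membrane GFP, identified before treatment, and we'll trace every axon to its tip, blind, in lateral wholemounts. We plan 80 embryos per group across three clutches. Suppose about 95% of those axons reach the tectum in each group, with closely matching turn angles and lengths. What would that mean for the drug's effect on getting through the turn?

The first thing to settle is whether the axons would meet the turn with the drug already present, since any that had passed it would tell you nothing. At stage 33/34 the leading retinal axons are in the ventral optic tract. They reach the turn around 35/36, roughly six hours later at your temperature, and later axons follow behind them. Choosing cells with early visible GFP might favour the leaders, but even those should mostly have the turn ahead of them.

Access also has to be quick, because a blot of brain tissue doesn't directly report on growth cones. These axons, however, grow just beneath the exposed surface. A permeant small molecule should cross a few tens of micrometres in minutes, even when slowed by binding, and it has hours available. If the bulk tissue shows strong inhibition, the superficial tract is unlikely to have been spared.

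Could failures be hidden by the scoring? With a whole labelled projection, successful axons can mask stalled ones. You identify one cell beforehand and follow every axon to its tip, so stalls and strays stay in the denominator. With about 76 of 80 arriving in each group, the uncertainty on the difference is around seven or eight percentage points, assuming the clutches agree. A defect stopping one axon in five would be plain, although one stopping a few percent could escape.

An axon might also hesitate and catch up by stage 40. At growth rates of tens of micrometres an hour, a long stall should leave later axons noticeably short, which matching lengths argue against. A brief pause remains possible, but that axon has still got through, which is what you asked.

I would read the result, with good confidence, as showing that this inhibitor, at this dose and degree of target inhibition, does not appreciably impair retinal axons' passage through the mid-diencephalic turn. Run the experiment as designed and report that outcome as an informative negative.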